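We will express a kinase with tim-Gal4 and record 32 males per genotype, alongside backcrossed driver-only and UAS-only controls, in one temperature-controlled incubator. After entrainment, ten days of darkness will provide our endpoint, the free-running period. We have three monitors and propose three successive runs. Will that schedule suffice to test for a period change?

Temperature differences might worry a reader, but the genotypes share an incubator. More interesting is that the controls omit protein production altogether, so its general effects could be credited to the kinase. A reporter-activating carrier protein similarly flatters the domains attached to it in malaria parasites.

With tim-Gal4, unrelated proteins can shift day/night activity, perhaps through expression burden, and parental controls cannot reveal it. Claims about that balance need unrelated proteins for comparison.

These flies may well show such a shift, but the endpoint is period, which the artifact leaves intact as far as is known. Changing how activity is shared within a cycle need not change the cycle's length. I support the schedule: run all three genotypes together each time, estimate each rhythmic fly's period, and compare the overexpressers with both parents.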